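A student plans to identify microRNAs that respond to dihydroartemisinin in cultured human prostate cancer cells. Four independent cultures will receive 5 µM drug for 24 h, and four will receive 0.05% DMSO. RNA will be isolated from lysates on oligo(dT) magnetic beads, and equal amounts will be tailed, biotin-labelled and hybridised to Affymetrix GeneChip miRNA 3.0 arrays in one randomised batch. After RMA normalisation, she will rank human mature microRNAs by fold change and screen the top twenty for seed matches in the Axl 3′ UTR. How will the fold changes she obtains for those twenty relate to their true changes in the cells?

Let's follow a mature microRNA from the lysate to the array. It is about 22 nucleotides long and has no poly(A) tail, whereas oligo(dT) beads retain RNA by pairing with such a tail. So we keep messenger RNA and some polyadenylated primary transcripts, and we wash nearly all the mature microRNA away. The tailing step comes after isolation, too late to rescue it.

We might hope that the loss cancels, since both groups suffer it equally. That would work if we kept a consistent fraction that still gave signal well above background. Here we expect only traces, stuck to the beads or carried along on target messages, and their recovery need not follow cellular abundance. Loading equal amounts merely matches the arrays for the long RNA we retained. If the drug changes that RNA, it can also change cross-hybridisation to the microRNA probes, so even a reproducible difference could be misleading.

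Then we have the ranking. With a good preparation, we would expect the top twenty to be mostly informative, if somewhat inflated by selecting extremes. Here we are picking the extremes from well over a thousand probe sets sitting mostly at background. RMA will still return tidy numbers, and the spike-in controls can look fine because they bypass the beads. Seed matches offer little reassurance, since short matches to a 3′ UTR readily arise by chance among twenty candidates.

So her twenty fold changes will bear essentially no dependable relation to the true changes, in size or direction. They will mainly reflect noise, cross-hybridisation and variable carry-over, while real responders are missed. We should instead isolate total RNA by a method that retains small RNAs, confirm recovery of an abundant species such as miR-16, rank only microRNAs detected above background, and check the candidates by RT-qPCR.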